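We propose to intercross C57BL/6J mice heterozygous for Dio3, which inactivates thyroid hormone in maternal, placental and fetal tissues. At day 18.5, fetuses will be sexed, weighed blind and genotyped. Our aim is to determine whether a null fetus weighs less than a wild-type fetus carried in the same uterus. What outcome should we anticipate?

The controls here experience the same unusual pregnancy as the mutants, so whatever it does to everyone will drop out. That misleads when the difference is presented as the whole departure from normal. Wild types in Dio3 intercrosses can themselves develop abnormally, perhaps through hormone exposure, and measuring that requires separate wild-type matings.

Your question, however, concerns two fetuses in one uterus. The whole litter may well be shifted, but adding the same amount to both weights leaves their difference unchanged. Littermates are exactly the comparison you need.

Expect nulls to be slightly lighter. I support the intercrosses as proposed, with no additional cross. Include sex and litter in the model, and report the within-litter difference.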